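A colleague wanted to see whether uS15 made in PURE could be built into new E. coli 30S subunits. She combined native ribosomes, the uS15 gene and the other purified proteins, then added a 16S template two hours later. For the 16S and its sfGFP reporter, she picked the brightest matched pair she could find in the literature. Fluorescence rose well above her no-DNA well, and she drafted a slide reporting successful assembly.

Most people would likewise choose the brightest pair and compare it with an empty reaction. However, that blank cannot reveal native ribosomes translating sfGFP. Such leak is negligible in some hands and about a tenth of normal expression in others, enough to pass for assembly.

Before presenting, she should test her reporter and a normal one against each subunit type separately, with a blank containing no 16S. Her leak is the native signal from her reporter as a fraction of the native signal from the normal one. Her discrimination is the engineered-to-native ratio on her reporter. These matter more than brightness.

If she finds leak, one remedy is to replace the standard strong Shine–Dalgarno site and its 16S partner with their complements, retaining antiparallel pairing and spacing, and adding bS1. Although possibly dimmer, this pair can discriminate better, with leak near a 2% background. She must verify that herself. Its subunits read other messages too, but only the reporter needs to be exclusive. Her claim also needs the signal to disappear without the 16S template.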